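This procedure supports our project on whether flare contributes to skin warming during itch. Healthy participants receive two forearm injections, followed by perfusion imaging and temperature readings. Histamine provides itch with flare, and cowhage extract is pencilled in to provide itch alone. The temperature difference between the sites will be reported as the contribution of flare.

The cowhage here goes through a needle. It is nearly flare-free only on spicules, and injection enlarges the response roughly tenfold, probably through deeper mechano-insensitive C-fibres.

1. Drop the extract, because subtracting one flare from another would understate the contribution.
2. Inject 50 µL of β-alanine (8.9 mg/mL) or BAM8-22 (0.04 mg/mL), since both cause itch without widespread flare. Slight local redness does not disqualify dilute BAM8-22.
3. Pilot against vehicle and histamine, as the evidence is limited. Confirm itch and dilation of about 1 cm² or less before comparing temperatures.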